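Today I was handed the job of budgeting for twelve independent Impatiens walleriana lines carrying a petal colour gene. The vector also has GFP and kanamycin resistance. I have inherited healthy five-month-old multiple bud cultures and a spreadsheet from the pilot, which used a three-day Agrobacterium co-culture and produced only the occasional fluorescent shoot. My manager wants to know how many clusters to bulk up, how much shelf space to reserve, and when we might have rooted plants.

Most people would divide twelve by the pilot's success rate and grow that many clusters. I would then be budgeting around a procedure that stops too early. This tissue transforms poorly after three days, whereas six or seven should leave around three clusters in ten expressing.

I need a fresh pilot with six days of co-culture. To avoid overgrowth, I will drain the inoculated clusters and set ten per 100 mm dish on filter paper moistened with about 40 µL of inoculation medium, without agar. That protection can last ten days. I will keep them dark at 24°C and watch for drying. Since the timing is only lightly documented, I will include shorter and longer periods alongside.

Selection follows on 50 mg/L kanamycin and 250 mg/L carbenicillin. I must allow five to eight weeks for shoots, then time for elongation and for rooting at 35 mg/L kanamycin.

My real yield will be uniformly fluorescent rooted lines with confirmed integration, at most one per cluster, divided by clusters inoculated. Twelve divided by that yield, plus a margin, sets the cluster count and shelf space.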